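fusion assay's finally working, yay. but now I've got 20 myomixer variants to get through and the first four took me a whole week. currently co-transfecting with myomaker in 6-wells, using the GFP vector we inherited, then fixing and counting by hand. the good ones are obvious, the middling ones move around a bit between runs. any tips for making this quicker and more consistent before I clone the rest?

I'd move to 96-well imaging plates and automate the counting, which is probably your biggest time sink. Start with about 100 ng DNA per well, using one myomaker and GFP master mix, and run triplicates on three separate days. Keep seeding density and fixation time constant.

Add Hoechst, image preset fields, and have CellProfiler calculate the fraction of nuclei in GFP-positive cells that lie in syncytia of three or more nuclei. Validate it against your four hand-counted variants. Put wild type and myomaker alone on every plate, and normalise between them.

Before cloning, sequence the inherited vector. Fused GFP could impair such a small protein, and even IRES-GFP can hide weak fusion, though that's uncertain for myomixer. If it has either, clone the rest untagged and expressed alone, and move wild type and your first four over too, checking that middling variants still fuse with co-transfected GFP. If imaging remains slow, split luciferase gives a quicker plate-reader readout.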